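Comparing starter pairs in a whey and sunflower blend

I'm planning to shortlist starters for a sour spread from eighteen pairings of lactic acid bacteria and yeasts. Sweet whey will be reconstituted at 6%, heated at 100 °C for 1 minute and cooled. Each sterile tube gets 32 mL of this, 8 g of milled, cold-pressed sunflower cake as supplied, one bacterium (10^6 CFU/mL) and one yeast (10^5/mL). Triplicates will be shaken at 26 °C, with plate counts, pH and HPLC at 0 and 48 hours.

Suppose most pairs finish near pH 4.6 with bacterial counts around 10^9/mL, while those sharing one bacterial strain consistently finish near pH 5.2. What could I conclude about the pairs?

Let's follow what goes into the tube. The tube is sterile and the whey is heated, but the cake goes in untreated, so it brings its own bacteria and moulds. Could they be doing the fermentation? If we assume roughly 10⁴ to 10⁵ organisms per gram, we get 2,000 to 20,000 per mL, giving our bacterium a 50- to 500-fold head start. Moulds are too slow to erase that in 48 hours. Fast native bacteria could catch up with a poor starter, but if they dominated everywhere, we would expect similar pH whichever strain we added. Instead, the difference follows one strain across its yeast partners, with the same cake throughout. Background growth may contribute, particularly at pH 5.2, but it is an unlikely explanation for the pattern.

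Next, the cake also supplies buffering protein, sugars and phenolics, while shaking supplies oxygen that can help yeasts consume lactate. Could pH therefore misrepresent acid production? Buffering is shared by all tubes, and with this much cake, a gap of 0.6 units should represent a substantial difference in acid. Lactate consumption should mainly follow the yeast, whereas our gap follows the bacterium. The strain might use lactose poorly, tolerate phenolics badly or make less acid per sugar, but each would be a real shortcoming in this blend. Our HPLC results will help separate these possibilities.

We can conclude that most pairs acidify the blend well, and that the shared strain is a weaker acidifier under these conditions, so its pairings move down the list for a sour spread. The similar endpoints don't rank the remaining pairs, so we would choose among them by acid profile, residual sugar, yeast counts and flavour. An uninoculated blend in the next round would measure the cake's contribution, and pH 4.6 alone doesn't establish food safety.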